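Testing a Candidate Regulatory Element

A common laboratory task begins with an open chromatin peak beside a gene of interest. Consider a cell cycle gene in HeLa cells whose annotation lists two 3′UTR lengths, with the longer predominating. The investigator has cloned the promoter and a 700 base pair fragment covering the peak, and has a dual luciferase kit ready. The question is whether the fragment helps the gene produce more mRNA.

Mature mRNA requires both transcription and 3′ end cleavage. The usual SV40 polyadenylation site processes nearly every transcript, concealing any enhancer that works by improving cleavage. Therefore, assay the native promoter with and without the fragment in two backbones, one ending in SV40 and the other in only the gene's proximal site, about 100 base pairs long. The SV40 fold change estimates transcription, the proximal fold change gives net output, and the second divided by the first estimates processing. Because this mechanism has few established examples, verify it by perturbing the endogenous element and measuring isoform proportions alongside total mRNA.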